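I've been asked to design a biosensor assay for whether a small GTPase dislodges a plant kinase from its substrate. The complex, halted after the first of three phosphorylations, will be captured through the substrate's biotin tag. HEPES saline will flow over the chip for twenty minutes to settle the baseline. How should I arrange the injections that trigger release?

Continuous flow is a separation, and anything that lets go is swept away before it can rebind. A small RNA can likewise part from ribosomes during extraction and centrifugation, and look as though it was never attached.

Here I could lose ADP with barely a change in signal. If its departure is the regulated step, as it probably is for aPKC on Lgl, ATP alone would release the kinase and I'd overlook the GTPase. That needs testing in this complex.

I'll load one channel with 10 µM ADP and 10 mM MgCl₂ as starting concentrations, and give another magnesium only. Then I'll inject 100 µM ATP with or without GTPase, on fresh complex each time, allowing no nucleotide-free gap after loading. Regulation hidden by rinsing should show up in the loaded channel.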